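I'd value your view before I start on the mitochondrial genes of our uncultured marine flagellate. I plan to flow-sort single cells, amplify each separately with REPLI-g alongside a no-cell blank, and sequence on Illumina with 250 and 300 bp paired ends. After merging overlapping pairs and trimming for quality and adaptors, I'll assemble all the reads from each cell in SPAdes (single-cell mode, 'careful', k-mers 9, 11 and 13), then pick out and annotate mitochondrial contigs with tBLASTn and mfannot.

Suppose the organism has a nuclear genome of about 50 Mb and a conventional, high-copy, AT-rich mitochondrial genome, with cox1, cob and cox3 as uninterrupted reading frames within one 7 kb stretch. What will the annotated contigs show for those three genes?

What the annotation sees is the contigs, so I first need to know whether an intact 7 kb stretch would survive assembly. Uneven amplification and REPLI-g chimeras can cause breaks or misjoins, but with a high-copy molecule, correct reads should greatly outnumber any one false junction. I wouldn't expect that alone to scramble three genes.

The k-mers worry me much more. There are only about 67 million possible 13-mers, or 34 million counting reverse complements together, against a 50 Mb nuclear genome. Even partial nuclear recovery would occupy much of that space, and sequencing errors add more. Unrelated sequences will therefore share nodes throughout the graph. At 9 and 11 it is worse, and AT richness makes mitochondrial words recur more often still. High coverage may rescue some paths, but I can't count on long reads or 'careful' mode to untangle a graph this dense.

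If the genes were truly split, I would see partial hits scattered over separate contigs. These settings could give me much the same picture from perfectly ordinary genes, and a clean blank would not reveal the problem.

So I expect cox1, cob and cox3 to appear as short, partial or possibly misjoined fragments, or to be missing, if the assembly finishes at all. I would not expect the intact 7 kb stretch. I would assemble with k-mers of 21, 33, 55, 77, 99 and 127, then map the reads back to check continuity. That should recover all three uninterrupted genes, probably on one contig.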